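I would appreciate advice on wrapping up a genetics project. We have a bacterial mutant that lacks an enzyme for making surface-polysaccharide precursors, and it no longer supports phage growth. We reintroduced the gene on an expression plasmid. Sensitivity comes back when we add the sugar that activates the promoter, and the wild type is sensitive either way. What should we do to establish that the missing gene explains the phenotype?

Give the same sugar to the mutant carrying empty vector. Inducing sugars can reverse such defects unaided, even where no bypass is known and bulk polysaccharide shows no recovery, so your result still has two explanations.

Titer each phage on that strain, the complemented mutant and the wild type, with and without inducer. Normalize to the wild type on each medium. Attribute to the gene only the sensitivity gained beyond the induced empty-vector mutant. If those two mutant strains are equally sensitive, switch to a native promoter or non-sugar inducer before claiming complementation.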